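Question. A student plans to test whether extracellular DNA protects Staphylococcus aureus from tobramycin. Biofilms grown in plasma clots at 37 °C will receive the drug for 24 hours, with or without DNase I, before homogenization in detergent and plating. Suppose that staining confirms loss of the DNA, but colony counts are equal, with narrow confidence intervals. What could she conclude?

Model answer. The assay registers particles, while the treatment attacks something that holds particles together. Whenever units travel as a group, a measurement can take the group for one large individual, so changing the grouping changes the result. RNA-loaded magnetic beads, for example, clump in water and are captured as larger particles, flattering a separator meant to catch single beads.

Here the particle is whatever founds a colony. Colony-forming units (CFU) equal N/k, where N is the number of living cells and k the mean number per particle. Staphylococcal aggregates can survive homogenization, and DNase I probably lowers k. If N and k both fell fivefold, counts would stay level and she would wrongly dismiss protection by DNA. Narrow intervals constrain only the CFU difference.

She can conclude that recoverable CFU did not differ and that disaggregation could have masked killing. She cannot claim that it did. To go further, she needs vehicle and enzyme-only arms, where a rise with enzyme would suggest dispersal, and microscopy of the plated suspensions. If aggregation differs, she should wash out the drug and validate a harmless dispersal step for every arm. Only equal counts at matched particle sizes would show no detectable extra killing.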